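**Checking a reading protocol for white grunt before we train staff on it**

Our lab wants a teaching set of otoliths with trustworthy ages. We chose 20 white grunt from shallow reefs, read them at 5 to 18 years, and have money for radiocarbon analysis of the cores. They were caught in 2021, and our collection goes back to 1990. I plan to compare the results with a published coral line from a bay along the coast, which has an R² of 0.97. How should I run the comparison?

**Best answer:** Start by measuring Δ14C in local otolith material whose date you already know. Your collection can supply it, because an adult's otolith edge formed shortly before capture, however old the fish was.

That coral's R² says nothing about whether it shares your fish's level. If it reads 5‰ high while Δ14C falls 2.3‰ a year, fish underaged by about two years will match it, and you will teach that error to every trainee. Runoff into the bay would not settle the direction, as corals near rivers can also read high.

1. Select 25 to 30 dated specimens from several sites across your three decades. Use age-0 otoliths whole, and mill adult edges about 0.2 mm deep along the ridges beside the sulcus.
2. Assign each sample the midpoint of its formation, regress Δ14C on date, and calculate 95% prediction intervals.
3. Read why and how the coral was sampled, then compare its slope and level with yours over shared years. Matching it would give an age error of about −(coral Δ14C − known-age Δ14C)/|slope|.
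4. Confirm that young grunts live in the water your series represents. If it uses other species, check that known-age grunt juveniles fall inside the intervals. Estuarine, deep or upwelling-influenced nurseries can make correct ages look too old, and an unknown nursery leaves the test inconclusive.
5. Isolate each core by milling and cleaning a channel around it. Its date is capture year − zone count + spawning time as a year fraction + half the sampled period in years.
6. Total the squared core residuals from your otolith line, then repeat with all ages changed by ±1, ±2 and ±3 years.

The protocol is supported if the unchanged ages give the smallest total. If adding years does better, it is undercounting. Adjacent totals can be very close, so you may be unable to exclude a one-year bias.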